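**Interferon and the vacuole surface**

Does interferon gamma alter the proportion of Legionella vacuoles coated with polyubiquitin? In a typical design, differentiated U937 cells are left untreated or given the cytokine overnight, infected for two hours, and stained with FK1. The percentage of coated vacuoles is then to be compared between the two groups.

Most people would count rings in intact cells, and that usually succeeds. Laboratories differ, however, and one reports that bright U937 cytosol conceals coats, which would make real recruitment look absent.

First stain wild-type and dotA (negative control) infections under both treatments, alongside a secondary-only coverslip, and image them identically without saturation. If FK1-dependent glow obscures the untreated wild-type control or the treated cells, try vacuoles isolated from postnuclear supernatants of all groups. If wild-type rings stand clear and dotA is nearly blank, count 100 or more vacuoles per replicate in intact cells.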